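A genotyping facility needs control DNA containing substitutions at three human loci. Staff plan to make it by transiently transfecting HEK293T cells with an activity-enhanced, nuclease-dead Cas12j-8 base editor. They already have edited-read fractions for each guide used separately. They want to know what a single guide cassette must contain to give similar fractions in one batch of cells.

Edited reads arise when functional guides direct the editor. Thus, at fixed editor and total guide DNA, R = array editing ÷ mixed-plasmid editing at the same base measures the cost of joining guides.

Cas12j's need for RuvC in processing arrays in vitro suggests that R should approach zero without added processing elements. In HEK293T cells, however, plain three-guide arrays roughly equal single guides and remain active without a 3′ HDV ribozyme, so expect R near one.

Therefore, join only repeats and spacers. Evidence is sparse, so measure R, and consider processing elements only if it falls reproducibly below one.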